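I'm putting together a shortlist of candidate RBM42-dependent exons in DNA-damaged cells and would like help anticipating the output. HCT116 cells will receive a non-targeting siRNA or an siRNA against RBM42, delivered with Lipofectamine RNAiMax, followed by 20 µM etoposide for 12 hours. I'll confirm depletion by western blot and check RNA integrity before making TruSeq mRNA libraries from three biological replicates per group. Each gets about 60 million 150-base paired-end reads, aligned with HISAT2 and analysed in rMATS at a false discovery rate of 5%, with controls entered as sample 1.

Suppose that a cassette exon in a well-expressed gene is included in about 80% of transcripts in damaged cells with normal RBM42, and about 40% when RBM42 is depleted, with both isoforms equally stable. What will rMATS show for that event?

rMATS compares reads supporting exon inclusion with reads that join the flanking exons directly. It corrects for the effective length of each form, since an included exon offers two junctions and a skipped exon only one, and then tests the inclusion levels between groups while allowing for replicate variation. The reported difference is sample 1 minus sample 2.

Your event should therefore appear in the skipped-exon (SE) table, with IncLevel1 values near 0.8, IncLevel2 values near 0.4 and an IncLevelDifference of about +0.4. The positive sign means more skipping after knockdown, as expected if RBM42 promotes inclusion. With reasonably consistent replicates, the FDR should be well below 0.05, and the junction-only (JC) and junction-plus-exon (JCEC) outputs should agree closely.

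Could the analysis or the single siRNA mislead you here? At 60 million reads, a well-expressed gene should give roughly hundreds of informative reads per sample, so sampling error will be a few percentage points against a 40-point shift. Both groups also share the same library preparation and alignment, so mapping bias is very unlikely to create or erase that difference. An off-target effect could put some other exons on the list, but your example is RBM42-dependent by assumption, and a candidate shortlist leaves that attribution to later validation.

Expect this exon to be a strong hit, and look for others like it among the significant events with positive differences.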